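Whatever lives off a common stock is affected by everything else that uses it. Consider bacteria engineered to make an antibiotic from a scaffold and a sugar. Native pathways tap the sugar's precursor, and removing them can multiply the yield. Curiously, installing the sugar pathway can itself slash total output, and nobody knows why. You learn how the parts perform together only by measuring them together.

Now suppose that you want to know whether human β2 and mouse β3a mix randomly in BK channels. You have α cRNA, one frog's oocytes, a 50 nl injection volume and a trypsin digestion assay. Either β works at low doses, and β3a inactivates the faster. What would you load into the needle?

Notice that all your information concerns each subunit alone, yet they will be drawing on one pool of α, as those pathways draw on one precursor. One may get far less than you intended. The resemblance supplies no mechanism, but we do know the outcome: equimolar injection gives essentially β2 currents. You could wrongly decide that β3a cannot join channels containing β2.

You can't delete this competitor, because it is half your question. Instead, hold β2 about equal to α, and load four mixes with 4, 8, 12 and 24 times as much β3a, all from the same stocks. Then weight the injected β2 by one fitted advantage, common to every mix, to obtain effective ratios. Expect roughly fourfold or more. Use those ratios when you test mixing against segregation.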